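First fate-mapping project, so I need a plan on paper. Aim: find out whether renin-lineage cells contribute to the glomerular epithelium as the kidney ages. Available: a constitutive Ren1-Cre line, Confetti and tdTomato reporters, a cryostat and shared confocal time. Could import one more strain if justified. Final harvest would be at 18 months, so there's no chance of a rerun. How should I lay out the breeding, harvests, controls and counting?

Import an inducible line such as Ren1c-CreER. Constitutive Cre labels any cell that ever expresses renin, so it cannot separate migration during ageing from developmental labelling or new renin expression.

1. Cross CreER heterozygotes to tdTomato homozygotes. Confetti labels fewer cells, so add it only if clonality matters.
2. Pilot tamoxifen at eight weeks, around 100 mg/kg daily for five days. Confirm strong juxtaglomerular labelling and unlabelled glomerular epithelium before committing.
3. Randomise littermates to harvests at 3 (baseline), 12 and 18 months. Allow six per sex per age, and nine for the last to cover losses.
4. Age oil-treated Cre-positive mice alongside for every harvest, because leak accumulates. Include a few Cre-negatives for autofluorescence.
5. Collect urine for albumin and creatinine. Perfuse with 4% paraformaldehyde, postfix for four hours, cryoprotect in 30% sucrose and store each mouse's kidneys in separate freezers.
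6. Stain for WT1 or p57 with nephrin for podocytes, claudin-1 for parietal cells, and renin. Use z-stacks, since labelled mesangial cells can mimic podocytes.
7. Score 100 systematically sampled glomeruli per mouse, blinded, separating outer from juxtamedullary cortex. Report labelled cells and total podocytes per mouse, since podocyte loss alone can shift percentages.

If importing fails, run the constitutive line on the same schedule, but claim only a change in lineage labelling. Either way, rehearse the whole analysis on the baseline kidneys.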